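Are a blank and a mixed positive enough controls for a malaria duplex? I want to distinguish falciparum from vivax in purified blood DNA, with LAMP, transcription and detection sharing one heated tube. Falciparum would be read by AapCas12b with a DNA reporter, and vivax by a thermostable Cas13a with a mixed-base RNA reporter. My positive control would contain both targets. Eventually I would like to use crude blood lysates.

You also need each target by itself. At 56 °C, activated AapCas12b cuts many RNA reporters, so falciparum alone can look like a mixed infection. Your blank never activates the enzyme, and your combined positive should light both channels anyway. Neither would reveal the error.

Experience varies from lab to lab, so try your full mixture with each target separately at 1 ng/µL, alongside the blank. If falciparum raises the vivax channel, leave out Cas13a and run it again. Should the signal go away, look for contamination or Cas13a cross-activation. Should it stay, Cas12b is implicated.

For that problem, use poly(T) with AapCas12b, and read vivax using HheCas13a and poly(U), an RNA that AapCas12b does not cut. Getting enough one-pot signal from HheCas13a is not a given, so screen primers and guides, confirm vivax detection and rerun the separate targets. Lysates need their own validation, as does scarce vivax amid plentiful falciparum.

Add the two single-species controls now, and keep your present design if each lights only its own channel.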